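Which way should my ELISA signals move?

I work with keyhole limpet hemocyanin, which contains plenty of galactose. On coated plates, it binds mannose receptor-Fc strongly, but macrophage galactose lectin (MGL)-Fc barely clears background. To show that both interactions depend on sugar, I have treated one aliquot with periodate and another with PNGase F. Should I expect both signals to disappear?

Best answer: After periodate, expect mannose receptor binding to fall and MGL binding to rise. Periodate attacks vicinal diols, so it damages terminal sugars but spares 3-substituted galactose and GalNAc. Those inner residues may then become easier for MGL to reach. PNGase F, which leaves O-glycans and some N-glycans behind, will probably lower mannose receptor binding without changing MGL binding. Unmasking is unproven and conditions matter, so run several periodate doses beside a mock treatment. Neither aliquot is sugar-free, and a surviving signal does not establish glycan independence.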